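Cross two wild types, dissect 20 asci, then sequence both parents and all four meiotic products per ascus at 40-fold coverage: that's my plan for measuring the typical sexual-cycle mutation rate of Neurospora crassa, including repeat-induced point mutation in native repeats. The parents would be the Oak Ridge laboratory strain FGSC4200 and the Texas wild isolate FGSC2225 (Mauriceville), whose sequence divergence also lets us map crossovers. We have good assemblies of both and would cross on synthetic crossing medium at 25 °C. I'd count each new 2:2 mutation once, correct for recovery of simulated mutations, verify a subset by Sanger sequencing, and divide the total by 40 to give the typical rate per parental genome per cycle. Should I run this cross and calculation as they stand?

Your plan needs accurate calls, the right denominator and parents that represent the species. Good assemblies, 40-fold coverage and 2:2 segregation support the calls. Repeats are harder to map, but your simulations address losses there, and Sanger sequencing checks false positives.

The denominator also holds. Repeat-induced point mutation (RIP) acts in the haploid parental nuclei before they fuse, and a mutation fixed before premeiotic replication reaches two of the four products. Twenty asci therefore represent 40 parental genomes, although asci from one perithecium can share mutations through common nuclear ancestry.

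That leaves the word "typical", which rests only on both strains being called wild types. Your 40 genomes are two genotypes sampled twenty times each. RIP requires sufficiently long, similar repeats within a nucleus, and it erodes its own targets. A strain carrying mostly old, diverged repeats may mutate little, while one with a recent duplication could acquire hundreds of changes in a cycle. RIP efficiency may also depend on genetic background. Since RIP is likely to dominate your count, one parent's peculiarities could set the result.

Could your data reveal this? The assemblies would show candidate targets, and you could assign mutations to each parent. But if the parents differed tenfold, you could not tell which was typical, and their mean might describe neither. More asci from this pair would not resolve that.

I would therefore keep the calling method but change the sampling. Spread the 20 asci over about five crosses, this one and four between other unrelated wild isolates, taking each ascus from a separate perithecium. Assemble the added parents, and report each parent's rate inside and outside repeats, so that your typical value comes with its spread among strains.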